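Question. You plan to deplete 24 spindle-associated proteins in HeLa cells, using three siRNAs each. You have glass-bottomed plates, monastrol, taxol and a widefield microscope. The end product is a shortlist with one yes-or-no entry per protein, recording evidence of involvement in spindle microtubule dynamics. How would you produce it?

Model answer. Monoaster shape is the obvious readout, and it is an indirect one. When opposite changes can give the same appearance, that appearance cannot reveal which occurred. Taxol-rescued asymmetry can follow loss of an assembly promoter, for unknown reasons, so calling a hit a growth inhibitor may reverse its role. Laboratories' results are mixed, and anyone assigning a direction should check it independently.

That mistake requires a claim about direction, however, and this shortlist makes none. Promoters and inhibitors both deserve a yes.

The ordinary screen therefore serves. Treat control and depleted cells with 70 µM monastrol for three hours, with and without 2 nM taxol, then fix, stain and score asymmetric asters. Enter yes wherever the siRNAs consistently increase asymmetry and taxol reverses the increase.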